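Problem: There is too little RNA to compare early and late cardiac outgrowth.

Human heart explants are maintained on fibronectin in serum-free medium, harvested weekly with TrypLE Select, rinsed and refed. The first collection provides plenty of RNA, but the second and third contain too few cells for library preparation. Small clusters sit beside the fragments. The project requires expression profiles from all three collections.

Recoat after every collection: rinse out the enzyme, cover the plastic and tissue with 10 µg/mL fibronectin in saline for 30 minutes at 37°C, then replace it with medium. Even brief TrypLE treatment probably strips the original coating, and serum-free feeding may leave emerging cells nothing to grip. Adjusting the RNA extraction will not restore those missing cells.

This explanation is inferred and may depend on the setup. Before declaring the tissue exhausted or ordering libraries, compare spreading and cell counts in recoated and simply refed dishes.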